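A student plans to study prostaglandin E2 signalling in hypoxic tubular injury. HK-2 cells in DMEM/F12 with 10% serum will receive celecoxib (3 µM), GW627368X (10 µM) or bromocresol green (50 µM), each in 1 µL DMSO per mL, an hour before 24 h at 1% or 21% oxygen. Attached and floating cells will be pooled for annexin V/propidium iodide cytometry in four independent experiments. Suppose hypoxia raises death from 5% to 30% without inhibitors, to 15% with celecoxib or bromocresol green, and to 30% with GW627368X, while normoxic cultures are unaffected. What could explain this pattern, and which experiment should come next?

Celecoxib inhibits COX-2, bromocresol green inhibits the prostaglandin uptake transporter PGT, and GW627368X blocks EP4, so the pattern points towards prostaglandin synthesis and uptake both contributing to death.

DMSO could alter hypoxic survival, but it would have to halve death at only 0.1%. The GW627368X cultures contain the same amount and still reach 30%, so solvent is an unlikely explanation. Bromocresol green's limited selectivity matters more, since it also affects other organic anion transporters. Agreement with celecoxib supports a prostaglandin mechanism, but doesn't establish that the two drugs share a pathway.

The likeliest explanation is that COX-2-derived PGE2 is released, taken back up through PGT and promotes death from inside the cell, accounting for about 60% of the hypoxic excess. EP4 appears dispensable, assuming effective blockade, while other EP receptors remain candidates. Next, the student should add PGE2 back to celecoxib-treated hypoxic cells, with and without PGT (SLCO2A1) knockdown, including a parallel bromocresol green arm and measuring intracellular and medium PGE2. If uptake is required, PGE2 will restore death towards 30% only when PGT is working. Restoration despite reduced uptake would instead favour a surface receptor.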